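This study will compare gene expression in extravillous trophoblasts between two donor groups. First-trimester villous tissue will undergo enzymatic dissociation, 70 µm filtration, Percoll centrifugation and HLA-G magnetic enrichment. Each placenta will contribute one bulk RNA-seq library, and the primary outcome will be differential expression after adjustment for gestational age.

Only preparations separated by size before lysis will enter the analysis. Enrichment also recovers weakly HLA-G-positive syncytiotrophoblast fragments, whose large RNA content could create false group differences. We will therefore examine a Hoechst-stained aliquot of every eluate microscopically, then micropipette the large multinucleated fragments away from the small mononucleated cells. Acceptance will require a recount showing no fragments among 600 objects. Because the extent of carryover is poorly established, we will report counts before and after removal and compare each library's CGB-family expression with that of the saved fragments.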